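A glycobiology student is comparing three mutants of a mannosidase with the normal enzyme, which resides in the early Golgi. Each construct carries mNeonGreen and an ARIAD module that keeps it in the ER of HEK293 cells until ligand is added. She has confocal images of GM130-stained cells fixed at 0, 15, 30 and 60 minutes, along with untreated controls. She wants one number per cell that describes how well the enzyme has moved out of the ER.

Start with what fills the Golgi. If E is the amount of cargo in the ER and G the amount in the Golgi, a simple model is

dG/dt = aE − bG,

where a is the rate constant for arrival and b is that for departure.

When departure is fast, G stays near aE/b, which may be too small to see. Bypassing the compartment or exporting only a small fraction would also leave little signal. Any of these might explain why GluN1/GluN2A receptors can reach the HEK293 surface without detectable GM130 enrichment, whereas GluN1/GluN3A shows enrichment. For GluN1/GluN2A, surface staining at 60 minutes is the useful comparison.

This enzyme, however, resides in the Golgi. It stays after arriving, so b is small and, early on, G is approximately aE₀t, where E₀ is the starting ER pool. Golgi signal therefore tracks export, and the ordinary colocalization analysis is appropriate.

Brightness also scales with expression, so use a ratio within each cell to cancel that factor:

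1. Outline each cell and subtract background.
2. Make a mask from the GM130 channel alone, using one thresholding rule throughout.
3. Calculate R = mean mNeonGreen inside the mask / mean mNeonGreen in the rest of the cell.
4. Plot R against time for the normal enzyme. It should climb with ligand and remain at baseline without it.
5. Choose a time when it is still climbing, and aim for at least 50 cells per condition across independent transfections.
6. Analyze log R with construct and ligand as factors. A smaller ligand-dependent increase indicates reduced Golgi accumulation, consistent with slower export provided the mutant also stays there after arrival.

Evidence on which cargoes accumulate is limited and differs among labs, so treat step 4 as the check on this derivation. Once that rise is confirmed, her existing images are suitable for the comparison.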